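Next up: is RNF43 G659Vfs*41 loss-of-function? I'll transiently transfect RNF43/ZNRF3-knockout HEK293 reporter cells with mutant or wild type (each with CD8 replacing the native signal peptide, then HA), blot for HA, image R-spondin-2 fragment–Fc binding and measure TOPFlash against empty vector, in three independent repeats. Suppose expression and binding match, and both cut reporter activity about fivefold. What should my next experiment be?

Next, test the mutation at endogenous expression. Knock G659Vfs*41 into both RNF43 alleles of a Wnt-responsive line lacking ZNRF3, then compare several clones with wild-type and RNF43-null counterparts for transcript level, surface Frizzled and TOPFlash across Wnt and R-spondin doses.

Matching fivefold suppression means the truncated protein retains activity in this assay. Could the CD8 leader or HA tag have produced that match? It is unlikely, since the leader is cleaved, both constructs carry the same tag across the membrane from the truncation, and tagged wild type both binds ligand and suppresses signalling. I would not remake the constructs. The knock-in asks whether that retained activity suffices at normal dosage.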